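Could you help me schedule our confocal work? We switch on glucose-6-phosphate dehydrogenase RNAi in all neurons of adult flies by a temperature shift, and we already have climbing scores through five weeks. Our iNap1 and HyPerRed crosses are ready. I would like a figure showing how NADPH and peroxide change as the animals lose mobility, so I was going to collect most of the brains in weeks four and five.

Start around day five and sample weekly, because your sensors may not last until week four. Sustained redox disruption can make them go dark while ageing controls fade less, which would look like falling peroxide in the sickest flies. This is thinly documented and its timing is unknown, so establish your own usable window.

At every session, do the following for every genotype.

1. Confirm that fluorescence clearly exceeds that of sensorless brains. Be suspicious if HyPerRed falls along with iNap1 excited at 405 nm, since stress should send them in opposite directions.

2. Test responses in permeabilized tissue, adapting the larval doses. Give iNap1 100 µM cumene hydroperoxide and then 40 µM NADPH. Give HyPerRed 600 µM peroxide and then 10 mM pyruvate.

3. Plot an age only when all groups pass both tests. List the numbers of dark brains separately as unmeasurable.

Set aside flies now for weeks four and five. Fix their brains and measure 4-hydroxynonenal relative to N-cadherin in one defined region. You will then have a measure of oxidative damage to place beside the climbing scores even if imaging fails.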